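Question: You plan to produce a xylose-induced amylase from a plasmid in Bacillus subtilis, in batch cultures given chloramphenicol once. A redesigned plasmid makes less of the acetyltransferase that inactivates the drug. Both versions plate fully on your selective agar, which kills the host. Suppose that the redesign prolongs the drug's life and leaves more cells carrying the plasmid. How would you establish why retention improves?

Model answer: Weaker resistance could make carriers go uncounted, but full plating of both versions rules that out.

The harder problem is that the redesign alters both the cells and their surroundings. Making less of a protein reduces what it does and also what it costs, and observing the first consequence cannot show that the second is unimportant.

Less acetyltransferase might suppress plasmid-free cells for longer, or might simply help carriers to compete with them. Attributing everything to chloramphenicol could exaggerate the need for it. In induced E. coli T7 cultures, lowering β-lactamase expression improves retention about equally with and without ampicillin, probably through reduced burden. For Bacillus and a different enzyme, that is only grounds for suspicion.

I would therefore withhold any claim about selection until I had compared the plasmids in antibiotic-free medium. Each would be grown with and without chloramphenicol, with and without xylose, and plated on selective and plain agar at induction, every few hours and overnight. At each time I would subtract the original's retention from the redesign's. A gain that dwindles without the drug would support selection. An undiminished gain would exclude that explanation, leaving burden likely but unproven.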